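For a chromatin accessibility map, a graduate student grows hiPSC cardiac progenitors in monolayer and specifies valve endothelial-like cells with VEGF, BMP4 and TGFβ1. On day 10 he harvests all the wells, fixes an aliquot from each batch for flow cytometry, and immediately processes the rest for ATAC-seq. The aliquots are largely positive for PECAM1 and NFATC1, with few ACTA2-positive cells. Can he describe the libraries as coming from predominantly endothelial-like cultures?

Begin with what enters a library. Its signal at a given site is approximately S = pA + (1 − p)B, where A is the signal from endothelial-like cells, B is that from other cells, and p is the endothelial fraction at lysis. Flow cytometry estimates f, the fraction at fixation. Hence p = f − d, where d is any net loss of endothelial fraction between those two moments.

The term d matters when cells remain in culture, as controls do in an endothelial-to-mesenchymal transition assay. Cultures specified with these three factors can lose their endothelial markers by day 16 despite little ACTA2 on day 10, probably because BMP4 and TGFβ1 encourage the transition. That work favours specification and maintenance in E6 with only VEGF, at 100 ng/mL, for progenitors made with Wnt3a/BMP4 and then FGF2/BMP4. Stability is inconsistent across labs, so anyone culturing onward should stain untreated cells at their endpoint.

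This student fixed and lysed portions of the same harvest. No culture time separates them, so d = 0 and p = f. Ordinary quality control applies.

1. Gate on intact single cells, setting positive thresholds with appropriate negative controls.
2. For each batch, divide the PECAM1-positive count by the total gated count, n, to obtain f. Repeat for NFATC1 and ACTA2.
3. Estimate the counting error as √[f(1 − f)/n], and use variation between independent batches to describe reproducibility.
4. Accept batches meeting the lab's usual purity threshold, then apply the normal library checks and call peaks.
5. Report the marker fractions, specification factors and harvest day with the map.

He can describe the libraries as he proposes, and he has no reason to remake the cells. The map represents day-10 valve endothelial-like cultures, which are less mature than adult valve endothelium.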